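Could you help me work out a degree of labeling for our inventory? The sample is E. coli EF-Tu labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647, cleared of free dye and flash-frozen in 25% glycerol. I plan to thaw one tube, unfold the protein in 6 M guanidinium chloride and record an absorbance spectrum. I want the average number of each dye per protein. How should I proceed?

Your thawed tube is suitable. Freezing is a concern when this protein's conformation is read by FRET, because anecdotal experience suggests that it can add a population near 0.9 to 1 that resembles the closed state. You are unfolding the protein and counting attached dyes by absorbance, so its previous shape does not enter the result.

Blank with matching guanidinium chloride, buffer and glycerol. Record a spectrum from 250 to 750 nm, keeping the peaks within the instrument's linear range.

Calculate each dye concentration as its peak absorbance divided by its extinction coefficient and the path length. Use coefficients appropriate to the solvent, and subtract any contribution from the other dye at that wavelength.

For each dye, multiply its peak absorbance by its 280 nm correction factor. Subtract both products from the absorbance at 280 nm, and allow for any nucleotide present, which also absorbs there. Divide the remainder by the protein's extinction coefficient and the path length.

Divide each dye concentration by this protein concentration, and enter those two ratios in your inventory.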